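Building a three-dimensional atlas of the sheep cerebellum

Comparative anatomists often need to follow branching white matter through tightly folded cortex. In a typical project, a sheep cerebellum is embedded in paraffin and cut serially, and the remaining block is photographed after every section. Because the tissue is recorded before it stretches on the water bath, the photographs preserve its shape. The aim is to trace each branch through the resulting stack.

Useful photographs require slightly misaligned lighting. Viewed face-on, wax reveals deeper folds. With lamp and camera opposed at Brewster's angle, about 57° from normal, the surface is isolated but knife lines overwhelm the anatomy.

Begin there, with a polarizer passing s-polarized light, and then raise the lamp alone a few degrees, aiming it at the block. Increase the offset if anatomy stays faint, and reduce it if submerged folds appear. Identify white matter by position, since brightness order may reverse. Support for this adjustment is qualitative, so confirm boundaries against stained sections in each new species.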